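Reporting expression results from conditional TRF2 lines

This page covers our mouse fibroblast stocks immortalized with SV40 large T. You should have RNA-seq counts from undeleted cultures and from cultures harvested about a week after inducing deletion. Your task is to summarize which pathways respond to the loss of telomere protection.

A rushed summary would label these cells p53-null and overlook a leading response.

1. Check the Trp53 genotype, because large T only restrains the protein.
2. If it is intact, expect target induction and growth arrest, because prolonged uncapping can outweigh that restraint.
3. Run Hallmark p53 enrichment on the ranked genes and inspect Cdkn1a, Mdm2 and Gdf15 together, since Cdkn1a alone is ambiguous.
4. Report that result before attributing anything to p53 inactivation. Use your own fold changes, as the existing evidence supports only a direction.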